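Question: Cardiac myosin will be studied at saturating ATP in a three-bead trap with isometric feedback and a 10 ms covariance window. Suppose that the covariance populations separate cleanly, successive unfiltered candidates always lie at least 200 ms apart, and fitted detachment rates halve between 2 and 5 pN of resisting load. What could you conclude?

Model answer: Waiting for ATP might mask the load response, but ATP is saturating.

The lifetimes do rest on an indirect signal, and a passing reversal of such a signal can chop one event into several. Under feedback, covariance spikes lasting under about 5 ms can do this, inflating rates and flattening their load dependence. One would then merge across gaps shorter than twice the window in which motor-bead force did not return to baseline.

That splitting necessarily leaves closely spaced candidates. Here even the smallest gap is ten times the 20 ms limit, so there is nothing to rejoin. Accept the events as detected, with the ordinary dead-time allowance, and conclude that this increase in load slows detachment about twofold.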